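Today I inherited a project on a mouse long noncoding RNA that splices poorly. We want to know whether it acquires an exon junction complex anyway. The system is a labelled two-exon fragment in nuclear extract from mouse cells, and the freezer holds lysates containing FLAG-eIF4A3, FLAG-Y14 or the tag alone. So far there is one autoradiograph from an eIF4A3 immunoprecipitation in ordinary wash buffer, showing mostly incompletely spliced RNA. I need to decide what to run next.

That film cannot settle it, because eIF4A3 can sit in a stalled spliceosome without gripping the transcript. I need conditions that only the closed clamp survives, and 1% Empigen BB should provide them. My instinct is that such a detergent would ruin a Y14 pulldown, since Y14 reaches RNA through eIF4A3. But the locked eIF4A3–MAGOH–Y14 unit holds together in it, so I can use both baits and leave out UV.

I will splice for two hours with each lysate already mixed in, since these subunits hardly exchange later. Half of each reaction gets our ordinary buffer. The rest gets Empigen as well, from bead binding through the last wash. After proteinase K and extraction, I will run the RNA beside 12% input and calculate 0.12 × (pulldown − tag alone) / input for every band.

If both baits keep the RNA in Empigen, I will call it deposition. A signal confined to eIF4A3 in ordinary buffer means recruitment. This behaviour is known from human extracts and one substrate family, so I will verify it here with an efficiently spliced transcript and a stalled one whose first exon is only 15 nucleotides.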